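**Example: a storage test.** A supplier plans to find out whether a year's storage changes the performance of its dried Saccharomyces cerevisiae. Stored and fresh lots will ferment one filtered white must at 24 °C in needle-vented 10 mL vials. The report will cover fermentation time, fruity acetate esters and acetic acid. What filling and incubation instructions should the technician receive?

A test of sameness is only as good as the agreement among its replicates, and this one uses miniature vessels connected to the atmosphere. At that scale, stirring for uniformity can defeat its own purpose. It evens out the contents of each vessel while making them more dependent on gas transfer, which may differ from one to the next.

For the supplier, the resulting noise could let a deteriorated lot pass as indistinguishable from fresh yeast. Both lots might also appear short of aroma, since shaking can roughly halve higher alcohol acetates.

In these vials, shaking can make replicates less consistent, probably by increasing oxygen uptake. It usually lowers acetic acid at 5 mL, but at 3 mL can send both acetic acid and acetaldehyde well outside the range of wine, with no warning in the mean CO2 curves.

The instructions should therefore specify 5 mL, unshaken, which has the best repeatability of the options tested. Inoculate at 2 × 10⁶ viable cells/mL, weigh two or three times daily, and analyse once sugar is below 1.5 g/L. As laboratories do not all agree, validate the choice against shaken vials with about four strains in six replicates. Look for tighter agreement overall, and a coefficient of variation below about 3% for total CO2 loss.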